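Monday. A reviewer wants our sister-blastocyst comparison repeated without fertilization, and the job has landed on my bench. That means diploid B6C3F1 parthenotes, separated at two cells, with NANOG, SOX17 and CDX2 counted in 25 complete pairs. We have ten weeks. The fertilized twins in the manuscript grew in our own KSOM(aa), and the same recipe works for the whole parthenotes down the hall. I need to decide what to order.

It is tempting to order only mice. But those two successes don't add up to a third: halves of parthenotes may mostly fail in the very KSOM(aa) that carries both groups to blastocyst. Nobody knows why, and the evidence is one laboratory deep, but I can't afford to discover it in week eight.

First on the order, then, is SAGE 1-Step, with G-TL as another single-step clinical IVF medium. I'll deal each activation across those and our recipe, about 25 separated pairs per medium, with whole parthenotes and fertilized halves as controls. At 72 hours I'll tally double, single and absent blastocysts.

The main mouse order waits for that tally. Oocytes needed will be 25/(a × s × q × r), using my diploid 2-cell rate, pair survival, lower confidence bound on double blastocysts, and imaging recovery.

If I switch, I should regrow fertilized twins in the new medium too, since medium affects cell numbers. I also mustn't reject a medium because sisters differ about twofold in epiblast. That happens in good culture.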